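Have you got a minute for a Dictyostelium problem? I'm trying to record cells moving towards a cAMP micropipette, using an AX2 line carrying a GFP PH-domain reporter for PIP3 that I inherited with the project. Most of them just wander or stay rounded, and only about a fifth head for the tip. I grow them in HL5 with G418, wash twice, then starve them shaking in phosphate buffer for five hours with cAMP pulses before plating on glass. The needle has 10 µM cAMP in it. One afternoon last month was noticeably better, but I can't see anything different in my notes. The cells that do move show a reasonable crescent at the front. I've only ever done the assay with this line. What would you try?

My best bet is that most of your cells aren't yet aggregation competent. The responders make good crescents, so the reporter and needle can work, and one good afternoon fits variable development. Harvest at 1 to 3 million cells/ml from cultures that have never overgrown, and thaw fresh stock if yours is over a month old. Develop at 20 million/ml and 22°C in phosphate buffer with 2 mM MgSO4 and 0.2 mM CaCl2. After the first hour, pulse to 50 to 100 nM cAMP every six minutes, checking that the pump really delivers.

The quickest test is to sample hourly from four to eight hours, with plain AX2 alongside. Ready cells elongate and start joining head to tail on glass. Put some of each on non-nutrient agar too, where they should stream by about eight hours. If both strains are late, look at the culture, medium and temperature.

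If only your line is poor, suspect the reporter, since too much PH domain can interfere with PIP3 signalling. Check whether the round cells are the brightest. If so, sort for dim cells or reduce the G418, and leave it out the night before. If brightness makes no difference, the inherited line may have drifted, and I'd transform fresh AX2.

If both develop well but round up on the microscope, suspect the light, as Dictyostelium is very sensitive to blue. Try a run in dim brightfield, then add fluorescence at minimal power every five to ten seconds.

For the assay itself, wash off the pulsing buffer, break up clumps and plate sparsely, so that neighbours' signals don't compete with the needle. Allow 10 to 15 minutes for attachment. Your 10 µM cAMP is fine, and a little fluorescent dye in the needle will reveal a blocked or gushing tip.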